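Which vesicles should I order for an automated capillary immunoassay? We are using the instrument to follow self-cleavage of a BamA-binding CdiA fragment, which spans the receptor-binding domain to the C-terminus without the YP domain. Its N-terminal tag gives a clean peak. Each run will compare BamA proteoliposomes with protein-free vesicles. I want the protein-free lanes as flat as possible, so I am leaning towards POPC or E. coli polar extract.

Order DMPC, the saturated C14 phosphatidylcholine. Either of your choices is likely to flatten the BamA lanes too, and a different detector cannot recover a product that never forms.

Extract has a good reputation because BamA folds barrels in it. CdiA, however, seems to bind BamA and enter the bilayer without using that machinery, so it has lipid requirements of its own. The known working range is saturated C10 to C14 PC, with C14 best. Unsaturated PC such as POPC falls outside it, as do short-chain PE and PG.

Accept a small blank. After four hours, expect about a tenth of the fragment to cleave on empty DMPC and upwards of two thirds with BamA, which is an easy difference to resolve.

Prepare both vesicle types identically, using about 600 lipids per BamA. Incubate 1 µM fragment, freshly diluted from urea, with 2.5 µM BamA. Hold the reactions at 25 °C in a block, because DMPC melts near 24 °C. Check that your peak areas are in the linear range, then divide the cleaved area by the sum of the cleaved and uncleaved areas.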